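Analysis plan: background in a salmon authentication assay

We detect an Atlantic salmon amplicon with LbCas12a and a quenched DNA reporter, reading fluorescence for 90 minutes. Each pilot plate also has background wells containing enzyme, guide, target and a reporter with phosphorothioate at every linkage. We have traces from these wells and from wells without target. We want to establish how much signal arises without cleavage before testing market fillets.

The phosphorothioate wells will not define background. Activated LbCas12a still cuts this backbone, although less readily than plain DNA, so subtracting those wells would remove real signal. Full 2′-O-methyl substitution has the same weakness. Our replacement control will carry locked nucleic acid (LNA) at every nucleotide, since partial substitution permits cleavage.

Evidence for this choice is limited and laboratories report mixed results, so we will qualify it first.

1. We will combine 50 nM LbCas12a, 50 nM guide and 20 nM target at 37 °C.
2. We will follow LNA, phosphorothioate and DNA reporters separately at 200 nM, with and without target, for two hours.
3. We will calculate the cleaved fraction as (F − F0)/(Fmax − F0). F and F0 are each reporter's signals with and without target, and Fmax comes from equimolar, fully digested DNA with matching labels.
4. We will repeat with 500 nM reporter, stop timed aliquots at 65 °C for 10 minutes, and run a 20 percent polyacrylamide, 8 M urea gel.

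Acceptance requires a fraction within noise of zero while DNA rises strongly, plus a persistent full-length band without fragments.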